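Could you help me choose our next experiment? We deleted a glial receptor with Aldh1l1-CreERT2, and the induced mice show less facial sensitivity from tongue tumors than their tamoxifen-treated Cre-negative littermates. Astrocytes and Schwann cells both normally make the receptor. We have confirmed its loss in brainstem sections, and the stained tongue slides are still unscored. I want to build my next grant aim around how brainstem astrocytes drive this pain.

Score the tongues before committing to astrocytes. Tongue Schwann cells can express Aldh1l1, and this driver can deplete a floxed protein in their nerves, so expect less receptor beside the tumor too. The evidence is too limited to say how much.

Co-stain Aldh1l1 with S100, then compare background-subtracted receptor intensity within S100-defined nerve areas between genotypes, averaging per mouse. Write the aim to distinguish astrocytes, ganglionic glia and Schwann cells. Your next functional experiment should delete the receptor locally in brainstem astrocytes and ask whether that alone reduces sensitivity.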